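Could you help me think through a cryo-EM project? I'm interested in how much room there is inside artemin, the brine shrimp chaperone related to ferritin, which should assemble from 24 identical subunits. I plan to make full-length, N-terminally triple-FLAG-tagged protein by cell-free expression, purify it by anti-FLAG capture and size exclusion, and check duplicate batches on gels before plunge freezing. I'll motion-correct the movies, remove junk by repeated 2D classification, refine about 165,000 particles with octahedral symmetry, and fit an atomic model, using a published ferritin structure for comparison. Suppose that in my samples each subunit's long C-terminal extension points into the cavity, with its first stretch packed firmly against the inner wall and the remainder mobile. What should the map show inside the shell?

A cryo-EM map averages many particles, so atoms in consistent positions reinforce each other while mobile ones blur. Octahedral refinement also averages the 24 subunit positions, preserving whatever they share.

You should therefore see a well-resolved, ferritin-like shell with extra density lining its inner wall, continuous with each subunit and probably clear enough to model the first stretch of the extension. That density will fade where the chain becomes mobile. The centre may show weak, diffuse density at low contour or after low-pass filtering, but look empty in the sharpened map. The cavity will appear smaller than ferritin's, and the true free space will be smaller still, because the unmodelled tails occupy some of it.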